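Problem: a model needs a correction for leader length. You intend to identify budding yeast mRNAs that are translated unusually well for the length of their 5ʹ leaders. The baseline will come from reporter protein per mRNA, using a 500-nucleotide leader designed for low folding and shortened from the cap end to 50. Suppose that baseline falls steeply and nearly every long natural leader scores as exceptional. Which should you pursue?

Rebuild the baseline first, excluding known repressive cytosine-rich motifs and keeping the first 50 nucleotides fixed. In budding yeast reporters, that combination gives about a twofold decline from 50 to 500 nucleotides, whereas another unstructured design gives about eightfold. An overly steep baseline makes ordinary long leaders look exceptional.

Extend at the 3ʹ end, preserve the start codon context, exclude upstream start codons, and recheck junctions and whole-mRNA folding. Tabulate motifs, composition and adenine-rich tracts. Compare the longest leader's protein per mRNA with that of an independent, equally long, motif-free design sharing only the fixed ends.

A colleague might ask, "Can I trust that with our reporter, and what if those two still disagree?"

The shallow decline holds in both mating types, but the evidence stops at one reporter and strain background, so let your comparison decide. Disagreement means redesigning and retesting. If the weaker leader has more cytosine, try banning adjacent cytosines first, although the benefit is undemonstrated and adenine could rise. Choose candidates once the pair agrees and the decline survives varying their shared biases at constant length.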